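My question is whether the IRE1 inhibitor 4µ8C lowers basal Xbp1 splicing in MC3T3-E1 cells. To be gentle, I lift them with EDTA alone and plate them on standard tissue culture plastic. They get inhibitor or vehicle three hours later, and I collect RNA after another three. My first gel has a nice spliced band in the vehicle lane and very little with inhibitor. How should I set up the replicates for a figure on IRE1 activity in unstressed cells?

Change the timing before you replicate, because that vehicle band probably does not represent unstressed cells. MC3T3-E1 cells activate IRE1 as they attach and spread, whether they were lifted with EDTA or trypsin. The resulting splicing is highest about 6 hours after plating and takes up to a day to clear. Your inhibitor may mainly be blocking a response to passage, and more replicates would only reproduce that.

Plate all wells from one suspension onto the same plastic, then leave them for 24 hours or more before adding anything. Choose a density that will not reach confluence, and log the plating time. Apply 4µ8C or vehicle for your three hours and collect them side by side. Give separate rested wells 2 mM DTT for 6 hours to show that the assay works.

Express each result as spliced/(spliced + unspliced), and show the vehicle values themselves. They should match a subconfluent dish that has sat undisturbed for two days. If they run higher, extend the recovery. Expect a fainter vehicle band, which is the proper baseline for your claim.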